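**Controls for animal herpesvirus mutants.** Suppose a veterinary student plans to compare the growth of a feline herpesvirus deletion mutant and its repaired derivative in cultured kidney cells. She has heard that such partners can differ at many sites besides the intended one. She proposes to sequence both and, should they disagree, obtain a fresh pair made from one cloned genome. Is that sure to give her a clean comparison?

Sequencing will expose differences, apart from unresolved regions such as tandem repeats. A fresh pair is a workable remedy, but it is not guaranteed to match.

In herpes simplex virus 1, expect a couple of unintended protein-altering differences even between fresh partners, against roughly ten to thirty in mismatched donated ones. Freshness need not explain that gap, since the laboratory, edit, passage history and type of control could also account for it. The mismatches are known in strain 17syn+ derivatives from a single source, so they justify checking a feline pair without predicting its numbers.

To check, align reads from both working stocks to one reference, confirm the edit, and record each variant's coding effect and frequency. Matched partners share essentially every near-fixed variant elsewhere. A sequenced, matching parent can also serve as the control.

Another workable route is to show that independent, sequenced mutants share the phenotype while several viruses with the locus intact lack it. Neither route is established as better. She should choose the more practical one and sequence whichever stocks she finally assays.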